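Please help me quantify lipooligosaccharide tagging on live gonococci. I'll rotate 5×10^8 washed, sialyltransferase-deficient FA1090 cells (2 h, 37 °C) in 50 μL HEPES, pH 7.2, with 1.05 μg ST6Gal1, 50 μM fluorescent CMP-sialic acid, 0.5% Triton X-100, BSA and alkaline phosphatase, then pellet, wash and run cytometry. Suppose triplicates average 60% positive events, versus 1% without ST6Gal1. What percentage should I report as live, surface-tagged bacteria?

You can't report any percentage as live and surface-tagged from this experiment, and the true figure is probably near zero. Triton X-100 at 0.5% is roughly 30 times its critical micelle concentration. Gonococci have a relatively permeable outer membrane and autolyse readily, so two hours in this buffer at 37 °C should kill or permeabilize most of them.

The 60% versus 1% shows ST6Gal1-dependent labeling, but dead cells and envelope fragments also pellet and register as events, and their labeling needn't be confined to the surface.

Repeat without Triton, which soluble ST6Gal1 doesn't need. Report the tagged fraction of cells excluding a viability dye, and compare colony counts before and after labeling.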